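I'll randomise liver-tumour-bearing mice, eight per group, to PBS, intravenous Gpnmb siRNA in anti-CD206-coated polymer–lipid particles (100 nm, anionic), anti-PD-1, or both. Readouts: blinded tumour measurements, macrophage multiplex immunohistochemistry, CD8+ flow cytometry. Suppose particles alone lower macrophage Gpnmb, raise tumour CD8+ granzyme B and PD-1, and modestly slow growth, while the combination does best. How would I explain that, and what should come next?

I start with delivery, because standard lipid siRNA carriers were developed for hepatocytes and rely on accessible vessels, receptor-mediated uptake and some escape from endosomes. Do liver tumour macrophages offer those? They are reasonably accessible to 100 nm particles and CD206 is an internalising receptor, although macrophages degrade cargo readily. Sinusoidal endothelium and some Kupffer cells also carry CD206 and will take part of the dose. That loss would have to prevent useful silencing to matter, and lower Gpnmb in tumour macrophages argues that enough arrives. I would check that the staining shows less Gpnmb per macrophage, rather than simply fewer macrophages.

Could organ damage or a body-wide immune disturbance explain the result instead? Toxicity sufficient to slow tumours would probably show as weight loss or illness, and anionic particles are generally better tolerated than cationic ones. Sickness also poorly explains target loss alongside more cytotoxic T cells. A subtler contribution from the antibody coat or innate RNA sensing is possible, and PBS cannot separate that out, but I think it less likely to be the main cause.

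My explanation is therefore that silencing Gpnmb relieves macrophage suppression of CD8+ cells. They become more active and make granzyme B, while antigen stimulation also raises PD-1, which alone does not establish exhaustion. That brake limits the benefit of particles alone, and anti-PD-1 releases it, so the combination does best. The benefit could be additive rather than synergistic.

Next I would run identically coated scrambled-siRNA particles and a second Gpnmb sequence, with and without anti-PD-1, and deplete CD8+ cells to see whether the benefit disappears. Co-culturing sorted tumour macrophages with T cells, with GPNMB added back, would test the link directly. I would then move to survival, collecting biodistribution, liver enzymes, blood counts and organ histology along the way.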